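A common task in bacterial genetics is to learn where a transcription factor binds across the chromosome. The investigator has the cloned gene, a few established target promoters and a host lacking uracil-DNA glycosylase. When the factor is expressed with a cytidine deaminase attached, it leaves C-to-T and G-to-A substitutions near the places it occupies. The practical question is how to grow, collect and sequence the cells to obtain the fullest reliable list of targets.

Induction time has an optimum that must be measured. Because substitutions are heritable, one might expect the edited fraction to climb as 1 − exp(−kt). In practice it can peak at about 24 hours and then decline across targets, even under continuous induction and gentle passaging.

The probable cause, though it is not established, is competition. Some edits slow growth, and neutral edits in the same genomes are lost with them. Without new editing, a fractional growth deficit s multiplies the odds of being edited by 2^(−sg) over g generations. A 10% deficit thus halves the odds in ten generations.

Begin by attaching a highly active deaminase through a short linker to the end farthest from the DNA-binding domain. The reverse arrangement can abolish editing, and long linkers can weaken it. Induce at an OD600 of about 1.0 and dilute fivefold into fresh inducer every 12 hours, so that replication fixes edits with little opportunity for competition.

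Then locate the peak. Store pellets before, at and after 24 hours, and Sanger sequence several strong and weak known targets, scoring the most edited base in each. Use the pellets with the highest editing for genome sequencing. If no pilot is possible, collect at 24 hours and expect less signal later. Repeat the time course whenever the host, deaminase or growth regime changes.

Sequence three independent cultures at roughly 100-fold coverage and retain their shared variants. Remove those present in the parent, empty-vector and deaminase-only controls, and distrust sites that recur with unrelated regulators. Search 100 bases on either side of promoter edits for a motif, and test new targets by binding assays, allowing for up to half to fail.

Editing frequency varies between replicates and does not measure affinity. An unedited promoter may still be bound, particularly when the factor is a small repressor.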